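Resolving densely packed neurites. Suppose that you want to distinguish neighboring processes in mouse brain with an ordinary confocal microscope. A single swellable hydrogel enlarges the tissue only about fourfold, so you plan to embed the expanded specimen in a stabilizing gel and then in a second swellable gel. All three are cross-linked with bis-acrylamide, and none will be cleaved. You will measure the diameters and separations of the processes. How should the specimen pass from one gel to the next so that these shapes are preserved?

Most people would simply move the expanded gel into the next monomer solution. That treats it as inert, although some bis-acrylamide molecules react at only one end, leaving tethered vinyl groups that survive washing and can join a later polymerization.

In mouse brain, quenching between castings improves expansion fidelity. This knowledge comes from practical experience, and the gain has not been quantified. Radicals may consume the leftover groups and keep the networks from restraining each other, or the warm treatment and washes may loosen the gel or tissue. The procedure is useful either way.

After denaturation and the first expansion, gently agitate the gel for 2.5 hours at 37 °C in ultrapure water containing 0.2% ammonium persulfate (APS) and 0.2% TEMED, with no monomer. Wash in water for 30 minutes at 37 °C and again at room temperature. Then cast and wash the stabilizing gel, and repeat the quench and both washes before the final casting. Build two treatments of about 3.5 hours each into the preparation.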